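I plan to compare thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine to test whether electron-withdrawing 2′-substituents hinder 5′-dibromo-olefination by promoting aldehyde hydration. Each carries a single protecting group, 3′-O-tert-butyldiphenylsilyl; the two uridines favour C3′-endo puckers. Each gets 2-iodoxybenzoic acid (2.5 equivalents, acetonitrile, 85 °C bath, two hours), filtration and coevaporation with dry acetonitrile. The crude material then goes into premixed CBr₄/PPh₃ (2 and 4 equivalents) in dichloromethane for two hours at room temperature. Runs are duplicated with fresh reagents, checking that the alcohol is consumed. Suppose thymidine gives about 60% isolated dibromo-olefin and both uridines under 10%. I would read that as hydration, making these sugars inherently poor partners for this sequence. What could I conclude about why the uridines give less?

The proposed explanation is chemically reasonable, since an electronegative 2′-substituent should favour hydration of the 5′-aldehyde. The question is whether anything else would give the same yields.

Duplicates with fresh reagents make a bad batch unlikely, and thymidine shows that the sequence works. Alcohol consumption excludes stalled oxidation, but does not show that aldehyde survives. Two hours with excess hot oxidant could give acid or elimination products, and an isolated yield over two steps cannot locate the loss.

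Hydration must also persist to explain the result. It is reversible, the crude is coevaporated, and the premix supplies about two equivalents of ylide alongside dehydrating Ph₃PBr₂. A hydrate could consume some reagent, but need not prevent olefination.

The nucleobase offers another route. With only the 3′-oxygen protected, every substrate retains its imide N3–H, which the ylide can deprotonate. The base could then react with the phosphonium reagent, or attack the activated 5′-carbon through O2. Thymidine has the same imide, but it does not control for this risk, because it differs in both its 5-methyl group and its conformational preference. The uridines' C3′-endo pucker changes how the base sits relative to C5′ and could favour cyclisation. The same substituents thus alter both hydration and geometry, and either could produce the observed ranking. Base participation is unproven, but it might be cured by protection, in which case the sugars would not be inherently poor partners.

The yields would therefore show only that these two N3-unprotected uridines perform poorly in this sequence, leaving the cause open. The comparison should include an N3-protected version of one uridine, such as the benzoyl derivative, with crude NMR in dry solvent after oxidation to distinguish aldehyde, hydrate and decomposition. A restored yield would implicate the free imide and refute an inherent limitation of that sugar.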